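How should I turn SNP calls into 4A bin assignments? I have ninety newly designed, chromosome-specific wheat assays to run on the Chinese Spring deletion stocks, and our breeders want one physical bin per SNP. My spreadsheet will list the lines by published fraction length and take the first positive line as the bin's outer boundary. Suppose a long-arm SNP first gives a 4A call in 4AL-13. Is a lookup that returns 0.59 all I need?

The detail that matters is that your first positive is 4AL-13. This stock retains sequence from close to the long-arm tip, probably as a small reattached fragment. Your lookup would send any SNP in that sequence to a bin much too near the centromere, and rerunning the assay would reproduce the mistake.

Have the spreadsheet read the entire row. First score the 4A signal as present or absent against euploid, arm-specific and 4A-lacking nulli-tetrasomic controls run alongside the lines. Next, order the columns to fit the patterns across all your SNPs. On 4AL, lines with the same published value differ in content, and several distal values give the wrong order.

Accept a line as the outer boundary only if it and all columns with more distal breaks are positive. Flag rows with a 4AL-13 call followed by absences that reordering cannot remove. Place those in a bin of their own using the remaining lines, and check against a genetic map, as panel patterns only partly locate a fragment. Send the breeders the bins from this whole-row rule.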